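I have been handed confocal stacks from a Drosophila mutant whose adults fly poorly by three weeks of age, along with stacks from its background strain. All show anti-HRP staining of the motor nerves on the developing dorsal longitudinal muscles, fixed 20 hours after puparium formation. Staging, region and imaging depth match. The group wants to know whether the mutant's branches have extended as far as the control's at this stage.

Will tracing answer this? It would mislead me if I were judging synaptic decline in aging adults, because HRP labels membrane, and arbors can hold their length or grow while boutons lose Synapsin and dPak. There I would score the fraction of boutons retaining each marker.

But these are early pupae, with no mature junctions yet to deteriorate, and the question is outgrowth. Length measures that directly. I will trace the branches blind to genotype, total the length per animal, and compare the mutant with its background.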